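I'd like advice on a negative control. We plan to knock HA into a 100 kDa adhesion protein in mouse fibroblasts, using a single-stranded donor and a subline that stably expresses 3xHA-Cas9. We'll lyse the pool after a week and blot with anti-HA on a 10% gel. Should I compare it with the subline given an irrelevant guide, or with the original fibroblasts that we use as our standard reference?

Your readout recognises a label carried by two proteins, and then relies on size to say which is which. A separation can't distinguish things that finish in the same place, so the one you're seeking looks more plentiful than it is. In enzyme-treated milk, whey protein peaks can hold steady during real losses, probably because cross-linked products elute beneath them. Your hidden contributor would be degraded Cas9, which could make an unsuccessful knock-in look convincing.

Use the irrelevant-guide cells, keeping the original fibroblasts as an extra lane. In Plasmodium falciparum, 3xHA-Cas9 left over from pDC2 editing can give a 168 kDa band and a presumed fragment near 95 kDa, both missing from untransfected cells. Whether fibroblasts make that fragment needs checking. Confirm full-length Cas9 in the control, run the gel well out, and look for a band found only after knock-in. If a control band crowds it, switch the target to another tag.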